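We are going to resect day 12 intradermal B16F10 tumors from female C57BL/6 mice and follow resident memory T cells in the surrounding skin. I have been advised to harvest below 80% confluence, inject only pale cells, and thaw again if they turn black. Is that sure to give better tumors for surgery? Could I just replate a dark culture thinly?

Yes, sparser cultures pellet pale, and yes, gray to white cells give larger day 12 tumors than black ones in this model, as established for at least one stock. They will not be uniform, so expect roughly 5–15 mm.

A fresh thaw is the first remedy to try for a black culture, even a highly viable one. It costs a vial and 3–5 passages, and you should still inspect the resulting pellet. Whether thin replating restores tumor formation remains unknown. Keep a spare vial, stay below 80%, and inject pale cells with at least 95% viability.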